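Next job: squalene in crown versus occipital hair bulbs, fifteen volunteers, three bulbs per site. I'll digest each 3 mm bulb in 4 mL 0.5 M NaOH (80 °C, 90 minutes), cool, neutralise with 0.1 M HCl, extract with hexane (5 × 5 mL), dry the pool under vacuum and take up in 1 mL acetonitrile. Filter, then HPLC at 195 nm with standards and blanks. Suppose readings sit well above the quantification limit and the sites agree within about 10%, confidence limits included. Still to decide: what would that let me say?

I'll follow the squalene through the volumes. The digest contains 2 mmol of hydroxide, so neutralising takes about 20 mL of acid and leaves 24 mL of dilute brine. Could 5 mL portions of hexane leave much behind? Even with a partition coefficient of only 10, each pass would remove about two thirds, and five would recover over 99%. Squalene is a C30 hydrocarbon whose real coefficient is many orders of magnitude higher. Soaps or undigested tissue could hold some back, but a 3 mm bulb weighs roughly tens to a hundred micrograms, so there is very little to form an emulsion, and the alkali is in vast excess. Losing a tenth of the hexane layer at each transfer would hardly matter either, because later passes collect it.

Next I consider losses on drying and redissolving. Squalene is far less volatile than hexane, so stopping at dryness should lose little, though a film left in air can oxidise. Acetonitrile is a modest solvent for it, and saturation could force two different samples to read alike. But even if squalene made up a tenth of the bulb, I'd have only about 10 µg in 1 mL, comfortably soluble. Small proportional losses would affect both sites alike, and hiding a real difference would require a site-specific loss that happened to offset it. I see no reason to expect that.

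With clean blanks and readings well above the quantification limit, I could say that crown and occipital bulbs from these volunteers contain the same amount of squalene to within about 10%. Because the confidence limits fall inside that margin, this is positive evidence of similarity. I'd report it as extractable squalene per 3 mm plucked bulb, including any adhering sebum. A spiked recovery would support the absolute amounts, but the site comparison stands as planned.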